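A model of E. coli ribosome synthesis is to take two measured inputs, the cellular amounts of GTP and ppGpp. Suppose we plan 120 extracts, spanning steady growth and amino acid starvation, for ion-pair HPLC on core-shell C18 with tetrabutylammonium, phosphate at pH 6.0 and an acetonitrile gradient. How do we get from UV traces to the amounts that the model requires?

Begin with what the detector supplies. A resolved peak has area A = k × n, where n is the amount injected and k is the calibration slope. If a fraction f of the extract is injected, from B OD600 units of cells, the pool per unit is A/(k × f × B), before correcting for extraction losses. This requires a visible peak with definite boundaries.

First, consider how those boundaries change. On at least one core-shell C18, ppGpp separates into overlapping sharp and flat portions after 30–50 runs. Replacing the column each time would consume three or four for this series, although one reportedly lasts about 250 runs.

Second, the change is reversible, because 50 mM EDTA at pH 8.0 restores the shape. It follows that we should wash routinely, once the column's pH tolerance is confirmed. EDTA can precipitate in acetonitrile, so mostly water must precede and follow it. Every 20–25 injections is a starting guess that falls ahead of the splitting.

Third, recovery distinguishes this behaviour from lasting damage. Compare freshly thawed ppGpp with its new-column trace every ten injections. If it deforms, wash, re-equilibrate and reinject. Replacement is justified only if it stays deformed and GTP has deteriorated too.

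Fourth, a sharp standard does not guarantee a measurable A in an extract. Even after washing, basal ppGpp is usually invisible, and the starvation peak is poorly resolved, often above a raised baseline. The formula therefore needs another separation.

Use strong anion exchange (5 µm, 4.6 × 150 mm) with isocratic 0.36 M NH4H2PO4, pH 3.4, and 2.5% acetonitrile, at 1.5 mL/min, 26 °C and 252 nm. Basal ppGpp needs B of about 5. Retention shortens over time, so confirm identity with spiked lysate every 10–20 runs.

Finally, that separation resolves other nucleotides poorly. We therefore calibrate each run separately and give the model GTP from washed C18 and ppGpp from anion exchange.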